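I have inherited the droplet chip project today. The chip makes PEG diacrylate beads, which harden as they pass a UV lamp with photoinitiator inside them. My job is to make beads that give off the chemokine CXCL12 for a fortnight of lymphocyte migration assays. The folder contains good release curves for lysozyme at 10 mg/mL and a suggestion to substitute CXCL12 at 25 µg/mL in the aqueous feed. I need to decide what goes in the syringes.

Every droplet is a tiny radical polymerisation, so I should leave CXCL12 out of the feed. Radicals probably damage or anchor a limited quantity of protein. Concentrated lysozyme would barely register that loss, while my chemokine could lose practically all its detectable release.

I will make empty beads from 10% PEG diacrylate, 0.5% Irgacure 2959 and 5% 3-sulfopropyl acrylate potassium salt. CXCL12 is basic, so the fixed negative charges should delay its escape. After removing the oil, I will wash for five days in PBS, sterilise and rinse three times. Then the beads get 24 hours at 37 °C in five volumes of 2 µg/mL chemokine.

Uptake is what I offered minus what remains in the soak and rinses, corrected with a bead-free tube. I will divide summed release by that mass, and compare migration towards late samples with migration towards equally concentrated fresh CXCL12.

The support for weeks of delivery extends only to IL-4 in vitro, and small beads empty faster than discs. I will therefore follow one pilot batch for the full fortnight first.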